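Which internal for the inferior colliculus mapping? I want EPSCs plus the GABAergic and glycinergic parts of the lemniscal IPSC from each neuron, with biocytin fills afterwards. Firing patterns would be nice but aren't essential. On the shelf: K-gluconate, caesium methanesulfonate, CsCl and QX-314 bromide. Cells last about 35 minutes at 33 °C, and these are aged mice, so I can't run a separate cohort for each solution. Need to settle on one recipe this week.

Use caesium methanesulfonate with QX-314. It lets you separate excitation from inhibition by voltage in each neuron, at the cost of firing patterns.

I'd use, in mM, 120 caesium methanesulfonate, 4 CsCl, 3 QX-314 bromide, 10 HEPES, 1 EGTA, 4 MgATP, 0.3 NaGTP and 10 sodium phosphocreatine, plus 0.2 to 0.3% biocytin. Adjust to pH 7.3 with CsOH and about 295 mOsm. Expect IPSCs to reverse near −70 mV, but measure this early, because bromide also permeates these channels. Correct for the junction potential of roughly 10 mV.

Allow five minutes for dialysis, then spend about eight recording EPSCs at the inhibitory reversal and IPSCs near 0 mV. Apply 0.5 µM strychnine for eight to ten minutes, then add 5 to 10 µM gabazine for five to confirm that the remainder is GABAergic. Return to −70 between runs to spare the cell. If you need strictly direct lemniscal inhibition, add NBQX and AP5 after the EPSCs and take a new baseline, which costs about five minutes.

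GABA and glycine IPSCs may reverse at different voltages, though not in every preparation, so check your first few cells with a short voltage series before and after strychnine, with excitation blocked. A gap would only modestly bias the split at 0 mV, but if you find one and need precise shares, keep the series for each cell and compare slope conductances.

Withdraw slowly so the soma reseals, and use one cell per slice because strychnine washes out poorly.

K-gluconate is better only if firing type becomes essential, and CsCl only for IPSCs alone. A brief cell-attached recording before break-in will still show you synaptically evoked spiking.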